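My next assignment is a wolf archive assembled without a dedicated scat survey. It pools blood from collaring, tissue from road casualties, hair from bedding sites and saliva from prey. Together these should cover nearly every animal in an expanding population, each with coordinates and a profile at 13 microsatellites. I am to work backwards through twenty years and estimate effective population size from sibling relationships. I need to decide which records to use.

The mixed sample types don't alter the main issue. These are still densely sampled wolves on a small marker panel, where stretching the distance for removing close kin from 10 to 25 km takes roughly 40% off the sibship estimate. My instinct to tidy a pooled archive with a broad filter would therefore make the population look genetically smaller. I do need to thin overrepresented families, but only within about one home range, starting at 10 to 15 km. That gives values near the demographic effective size at each period's end.

I'll first merge records belonging to the same wolf, then cut the archive into four five-year cohorts. Simulated families will give me a first-degree relatedness threshold, with 0.45 as my opening value. Wherever two wolves exceed it and were sampled within the chosen distance, one comes out.

Pack counts are handy, but they approximate effective size too loosely to select that distance. I'll fix it at 10 km for all four cohorts and run each through COLONY with full likelihood and monogamy.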